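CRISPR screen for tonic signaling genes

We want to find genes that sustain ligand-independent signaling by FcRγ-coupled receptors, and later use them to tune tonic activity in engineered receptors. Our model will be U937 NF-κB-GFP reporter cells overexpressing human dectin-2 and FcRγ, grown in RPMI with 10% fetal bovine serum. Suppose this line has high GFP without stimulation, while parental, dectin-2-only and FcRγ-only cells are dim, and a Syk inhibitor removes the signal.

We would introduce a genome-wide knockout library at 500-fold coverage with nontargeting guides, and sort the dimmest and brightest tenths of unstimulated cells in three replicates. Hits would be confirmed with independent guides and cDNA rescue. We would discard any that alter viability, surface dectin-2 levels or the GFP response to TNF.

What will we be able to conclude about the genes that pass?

Dectin-2 is a lectin that binds mannose-rich glycans, and adding no stimulus does not mean that none is present. Your U937 cells carry glycoproteins, dying cells release more, and serum supplies others. An overexpressed receptor could be engaged continuously by weak ligands on the same cell, on its neighbors or in the medium.

Your controls do exclude several other explanations. Dim parental cells argue against a leaky reporter, the single-component lines show that both proteins are needed, and the inhibitor points to Syk. But signaling driven by a ligand in the culture would give exactly that pattern too.

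The hit filters have the same blind spot. Independent guides and rescue make off-target effects unlikely, while the viability, surface staining and TNF tests remove sick cells, trafficking defects and general NF-κB machinery. Now imagine a knockout that reduces a mannose-bearing ligand on the cell surface. GFP falls, the cells stay healthy, dectin-2 remains in place, TNF still works, and the cDNA restores the signal. That gene passes everything, although it supports ligand recognition and might do nothing for an engineered receptor with another binding domain. Ligand supplied by neighbors or serum could mask such genes in a pooled screen, so an absence of glycosylation hits would not reassure you either.

As designed, you could conclude that the passing genes regulate dectin-2/FcRγ reporter activity in these cells without added ligand. I can't tell whether hidden ligands actually drive your signal, but the risk is substantial, and I am sure these controls cannot exclude it.

Before buying into the full screen, I would disable carbohydrate binding by mutating the EPN motif, confirm the loss of mannan binding, and compare basal GFP with wild type at matched surface expression. If the mutant stays bright, screen that line, where hits would be good candidates for sustaining signaling independent of glycan recognition. If it goes dim, your signal probably depends on a ligand, and you need a different model of tonic activity.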